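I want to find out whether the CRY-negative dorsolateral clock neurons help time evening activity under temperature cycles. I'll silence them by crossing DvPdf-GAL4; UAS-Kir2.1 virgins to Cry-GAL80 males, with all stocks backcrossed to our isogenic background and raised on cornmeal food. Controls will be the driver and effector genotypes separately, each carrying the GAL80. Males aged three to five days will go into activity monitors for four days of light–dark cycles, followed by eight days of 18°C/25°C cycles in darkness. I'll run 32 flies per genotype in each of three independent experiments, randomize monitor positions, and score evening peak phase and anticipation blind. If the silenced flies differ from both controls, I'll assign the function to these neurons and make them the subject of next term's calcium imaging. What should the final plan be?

My conclusion depends on which cells still express Kir2.1 after the subtraction. DvPdf-GAL4 drives in the PDF neurons and some CRY-positive evening cells as well as my targets. If GAL80 represses it incompletely there, I could shift the evening peak by silencing the wrong clock neurons. Neither control would reveal this, because neither expresses Kir2.1.

The GAL80 could also do too much. It follows a cry promoter fragment, which need not match where CRY protein is detectable, and cry transgenes can be active in nominally CRY-negative dorsolateral neurons. It might therefore protect the very cells I mean to silence. A negative result would then be empty, while a positive one could come from non-clock cells left in the driver pattern. I don't know how likely this is with my insertion, but behaviour alone cannot settle it, and next term's imaging rests on the answer.

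Temperature worries me less. This is ordinary GAL80, so the cycle should not switch repression on and off, and although GAL4 tends to be weaker at 18°C, accumulated channel should persist through the cool phase. Warmth drives activity directly, but the controls share that response and I am scoring anticipation. Backcrossing and the GAL80-bearing controls cover background and insertion effects. Lifelong silencing could alter development, which limits my wording but would still leave these cells worth imaging.

I'll keep the behavioural design, but first stain about ten brains from experimental males held under the same temperature cycles. I'll detect Kir2.1 through its GFP tag, or cross in UAS-GFP if mine is untagged, and co-stain for PER and CRY after several days of darkness, when CRY has accumulated. I need expression in the PER-positive, CRY-negative dorsolateral cells, none in the CRY-positive clock neurons, and little elsewhere. If I see that, I'll run the three experiments as planned. Otherwise, I'll change the intersection before assigning any function.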